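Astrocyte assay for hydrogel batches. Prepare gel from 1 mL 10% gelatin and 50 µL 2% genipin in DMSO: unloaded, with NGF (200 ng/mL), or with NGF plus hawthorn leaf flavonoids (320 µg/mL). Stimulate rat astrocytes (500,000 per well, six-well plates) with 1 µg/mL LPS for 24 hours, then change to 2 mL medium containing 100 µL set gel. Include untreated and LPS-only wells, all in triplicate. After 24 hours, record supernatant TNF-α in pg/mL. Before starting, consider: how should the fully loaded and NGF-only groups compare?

Let's first work out what reaches the cells. Taking the loadings as concentrations in the gel, 100 µL in 2 mL gives about a twentyfold dilution. Complete release would supply roughly 10 ng/mL NGF and 16 µg/mL flavonoids, the latter being a few tens of micromolar. That is a plausible range for damping NF-κB signalling, and small molecules should substantially escape such a small gel within a day.

Could we instead lower TNF-α by killing cells? DMSO ends up near 0.24%, which astrocytes generally tolerate. Genipin would reach roughly 200 µM if none reacted, which could matter, but gelatin supplies a severalfold excess of amines, so a properly set gel should release only a fraction. Both groups also receive the same crosslinker and solvent, including any anti-inflammatory effect of residual genipin. The flavonoids are the only difference. To mimic a one-third fall in TNF-α, they would need to remove something like a third of the cells, which is unlikely for largely glycosylated leaf flavonoids at this dose. A cell count or LDH measurement at harvest would confirm that.

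We should also ask whether there will be enough signal. Changing the medium removes the accumulated TNF-α and most of the LPS, and secretion usually peaks early, so we are measuring the tail of the response. Still, activation doesn't stop immediately, and some LPS remains associated with the cells. Half a million cells will probably give a measurable amount, provided the LPS-only wells get the same medium change. Their separation from untreated wells tells us how much room we have.

We should expect the fully loaded gel to give lower TNF-α than the NGF-only gel, probably a partial reduction that stays above the untreated baseline. The likeliest explanation would be added anti-inflammatory activity from the flavonoids, although demonstrating synergy with NGF would also require a flavonoid-only gel.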